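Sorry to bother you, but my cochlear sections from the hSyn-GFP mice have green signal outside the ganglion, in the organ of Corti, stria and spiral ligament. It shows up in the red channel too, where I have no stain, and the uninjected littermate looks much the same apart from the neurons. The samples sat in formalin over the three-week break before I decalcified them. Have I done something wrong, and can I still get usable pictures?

This is almost certainly autofluorescence from the long formalin fixation, given that it appears in both channels and in the uninjected littermate. It's common, and your sections should still be usable.

Stain with an anti-GFP antibody and a far-red secondary such as Alexa Fluor 647, where the background is much weaker. If staining is faint, try citrate retrieval at pH 6 on a spare slide. For remaining glow, try 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes after staining, checking first that it doesn't add far-red background. Image the littermate with identical settings, and count only signal above that level.

Next time, fix in fresh 4% paraformaldehyde for a few hours or overnight at 4 °C, then leave samples in PBS with azide over any break.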